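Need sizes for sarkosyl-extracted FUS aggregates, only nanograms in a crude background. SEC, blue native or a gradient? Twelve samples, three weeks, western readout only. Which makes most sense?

I'd use a sucrose gradient. Nanograms of aggregate are easily lost on SEC, and large species barely enter blue native gels. In detergent-free SEC buffer, sticky aggregates may also elute late with micelles and look small. That's unsettled for prions and unproven for FUS, so check any SEC size by sedimentation.

1. Spend the first week piloting 100 to 200 µL on 5 mL, 10 to 50% gradients containing your extraction concentration of sarkosyl. Start at 200,000 g for two hours and adjust.
2. Collect twelve fractions plus the pellet, TCA precipitate with carrier, and blot beside the input to check recovery.
3. Run the samples in two spins of six, leaving the last week for repeats.

Run soluble FUS, thyroglobulin (19S) and detergent-free ribosomes (80S) in parallel pilot tubes, and report apparent sedimentation values, since shape affects migration. Treat with Benzonase beforehand, because RNA inflates FUS's size. If everything pellets, shorten the spin or compare samples by SDD-AGE.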